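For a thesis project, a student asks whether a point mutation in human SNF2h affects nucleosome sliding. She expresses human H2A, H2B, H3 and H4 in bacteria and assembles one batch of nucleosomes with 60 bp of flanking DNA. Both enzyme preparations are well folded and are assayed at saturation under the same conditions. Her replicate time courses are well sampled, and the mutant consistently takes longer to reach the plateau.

Question 1. What would be wrong with quickly dismissing the slow mutant as an artifact of the histones?

Answer. That verdict would discard a sound observation over a cause that is absent. Histone origin becomes a concern when a remodeler is given divergent histones from another organism, as when yeast INO80 acts on frog nucleosomes. Such a pairing can depress rates and obscure conformational changes even though regulation looks normal.

Question 2. Which detail decides whether she needs a new substrate?

Answer. Her enzyme and all four histones are human. They are already matched, so she can use the existing batch without any species swaps.

Question 3. How should she finish the analysis?

Answer. She should fit each replicate to y = p + (y0 − p)exp(−kt), with y the fraction shifted at time t, y0 its initial value, p the plateau and k the rate constant. She then divides the wild-type k by the mutant k and reports that ratio with its uncertainty. It measures the mutation's effect on sliding under her assay conditions.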